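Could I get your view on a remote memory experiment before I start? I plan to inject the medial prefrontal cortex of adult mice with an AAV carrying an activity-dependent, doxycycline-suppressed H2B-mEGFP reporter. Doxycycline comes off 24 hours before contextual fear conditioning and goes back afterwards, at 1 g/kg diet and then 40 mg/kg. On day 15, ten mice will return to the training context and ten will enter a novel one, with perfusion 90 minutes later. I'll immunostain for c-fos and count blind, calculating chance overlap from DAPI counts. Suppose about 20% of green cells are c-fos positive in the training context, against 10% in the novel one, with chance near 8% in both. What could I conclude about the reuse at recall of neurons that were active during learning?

If this experiment misled despite clean staining and blind counts, one unseen cause could be loss of the tag before day 15. However, H2B is incorporated into chromatin and persists for weeks or longer in neurons, which do not dilute it by division. Moderate fading would also reduce the number of green cells without changing the fraction that are c-fos positive. Creating a twofold difference would require selective loss that differed between groups treated identically until the last 90 minutes, which is implausible.

A second possibility is labelling unrelated to conditioning, from home-cage activity while doxycycline is absent or from later leakage. Some is likely, and inherently active cells could overlap with c-fos above chance. They would do so in both contexts, however, and would generally dilute the contrast. The novel group's 10% against 8% leaves little room for that effect.

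The DAPI denominator also includes glia, which lowers calculated chance relative to a neuronal reporter. This can inflate both enrichment ratios, but does so equally. With chance near 8% in each group, neither it nor greater overall activation explains 20% against 10%.

The result would support the conclusion that prefrontal neurons active around learning are preferentially reactivated on return to the training context two weeks later. Overlap is about 2.5 times calculated chance, against 1.25 times in a novel context, and the twofold difference between groups is the firmest measure. This is context-specific reuse of part of the ensemble, while showing that those cells are necessary for recall would require silencing them.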